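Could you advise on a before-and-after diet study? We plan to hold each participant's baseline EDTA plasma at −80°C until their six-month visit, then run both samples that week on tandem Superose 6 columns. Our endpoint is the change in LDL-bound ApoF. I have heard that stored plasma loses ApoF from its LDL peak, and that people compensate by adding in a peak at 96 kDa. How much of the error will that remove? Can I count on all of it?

I can give you the rough size of the error, but no percentage for how much summing removes. Expect the baseline LDL peak to be about a fifth low after six months, while the follow-up peak is intact. A diet that did nothing would then seem to raise LDL-bound ApoF by about a quarter.

Summing is your best option for old samples. The 96 kDa material probably comes off LDL, since the HDL-associated pool at 470 kDa seems to hold steady. However, the sum has not been shown to restore the value before freezing, so a small apparent diet effect could still reflect storage.

You can avoid the problem by changing the schedule. Fractionate each visit's plasma within two months of collection, when the LDL peak alone is valid, and proceed as follows.

1. Keep EDTA and a similar storage interval for both visits.
2. Measure lipids, then filter at 0.45 µm. The filter lets ApoF through but can take out half the triglyceride.
3. Inject 250–500 µL and collect 1 mL fractions. Find LDL by cholesterol and the 96 kDa position with size standards.
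4. Assay ApoF by ELISA from before LDL until after albumin, splitting the peaks at their valleys.
5. Total concentration times fraction volume within each peak, and divide by the volume injected.
6. Confirm that the peaks together contain about 90% or more of the loaded ApoF. This checks recovery without proving the origin of any new peak.
7. Should some tubes overrun two months, run one of the oldest beside fresh EDTA plasma, with neither being hypertriglyceridemic. A 96 kDa peak confined to the stored tube supports adding it to the LDL peak and labeling those results as estimates.

Book the baseline column runs now, and base your endpoint on LDL peaks measured within two months of each draw.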